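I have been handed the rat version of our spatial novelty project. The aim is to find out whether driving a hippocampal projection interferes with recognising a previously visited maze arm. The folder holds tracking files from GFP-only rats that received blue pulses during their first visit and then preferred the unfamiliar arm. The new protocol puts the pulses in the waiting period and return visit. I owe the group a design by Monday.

What I need first is the score of a control rat under the new timing, and nothing in this folder supplies it. In mice, light during the wait and test can flatten preference without any opsin, while the same light during sampling spares it. That evidence is thin and may not extend to rats, but rats can see blue flashes too. I will assume 50–55% of goal-arm time in the novel arm until I have measured it.

How much does that matter? Group size for 80% power at two-sided 5% is about 16 × SD²/D². With complete abolition, D is the control mean minus 50. Supposing an SD of 10, I need eight rats at 65% and 64 at 55%. At 50%, I have no experiment.

Monday's proposal will therefore begin with three tethered GFP groups: unlit, lit during sampling, and lit through the wait and return. I will cover the connectors, without trusting that to solve it. Only clear preference in the last group will justify continuing, and its scores will set the numbers. Failing that, I will suggest restricting our question to encoding.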